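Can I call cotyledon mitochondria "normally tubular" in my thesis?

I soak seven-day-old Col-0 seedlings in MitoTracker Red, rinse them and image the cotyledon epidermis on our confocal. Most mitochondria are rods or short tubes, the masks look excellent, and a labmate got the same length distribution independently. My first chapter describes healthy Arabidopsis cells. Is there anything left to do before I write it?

Yes, you still need to measure seedlings that have never been stained. MitoTracker Red can give Arabidopsis mitochondria a larger, more elongated appearance than genetically encoded markers do. Your labmate used the dye too, so your agreement cannot rule that out.

Grow a stable line with matrix-targeted GFP and image its cotyledon epidermis at the same age and with the same light history. Use those lengths for your chapter. Since reporters can also affect shape, confirm the description with an outer membrane marker.

Support for this dye effect is limited, and there is no standard correction. To learn its size in your hands, give reporter seedlings either dye or solvent alone, with identical handling. Segment GFP in both, average the seedling medians within each group, and calculate 100 × (stained / mock − 1), with a confidence interval across seedlings.

Until then, write "lengths of stained mitochondria, which may overestimate native length" and leave out "normally tubular". Your protocol remains useful for spotting a strong treatment response between equally stained groups.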